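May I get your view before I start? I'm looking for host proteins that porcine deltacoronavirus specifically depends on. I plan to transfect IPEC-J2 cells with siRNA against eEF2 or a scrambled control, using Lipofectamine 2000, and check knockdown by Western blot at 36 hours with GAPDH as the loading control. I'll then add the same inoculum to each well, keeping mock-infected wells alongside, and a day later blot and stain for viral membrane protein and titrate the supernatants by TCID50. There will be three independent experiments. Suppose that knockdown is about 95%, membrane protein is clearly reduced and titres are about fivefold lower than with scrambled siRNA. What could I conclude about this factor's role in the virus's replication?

At first sight, strong knockdown, less membrane protein and fivefold lower titres suggest that you have found a host factor for the virus. But eEF2 moves ribosomes along essentially every cytoplasmic mRNA. Removing 95% of it should slow host protein synthesis too, and by harvest, 60 hours after transfection, you may have fewer, sicker cells. That alone could easily cost fivefold in yield, for almost any virus.

Would your controls reveal this? Scrambled siRNA leaves translation intact, and mock wells blotted for viral protein say nothing about it. GAPDH is long-lived, and loading equal protein hides cell loss, so the blot could look reassuring regardless.

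I would measure viable cell number and puromycin incorporation, run an unrelated virus alongside, and compare partial knockdown with a low cycloheximide dose that slows translation equally. You would need deltacoronavirus to suffer disproportionately.

As planned, you could conclude that depleting eEF2 lowers virus production, as expected when translation is impaired, but you could not claim a specific dependence.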